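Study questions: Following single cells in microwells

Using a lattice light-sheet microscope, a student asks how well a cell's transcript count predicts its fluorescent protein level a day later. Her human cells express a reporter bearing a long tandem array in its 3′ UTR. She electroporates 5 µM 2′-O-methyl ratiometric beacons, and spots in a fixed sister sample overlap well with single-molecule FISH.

1. Why is the usual validation, FISH overlap, insufficient?

Both labels count one pool. These beacons can increase mRNA and protein, in some lines from approximately 1.6 µM.

2. How would she expose an increase?

She should compare cells electroporated with and without probe by quantitative RT-PCR and flow cytometry, at imaging and at 24 hours.

3. Which dose should she use?

After titrating 0.05-5 µM, she should take the lowest at which matched/FISH spots plateaus and expression stays unchanged. Limited evidence suggests 0.4-0.8 µM, which her controls must confirm.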